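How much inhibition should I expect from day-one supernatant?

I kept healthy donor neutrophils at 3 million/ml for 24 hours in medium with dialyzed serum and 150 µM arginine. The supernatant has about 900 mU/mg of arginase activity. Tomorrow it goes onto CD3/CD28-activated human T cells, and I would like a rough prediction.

Best answer: You will probably see more proliferation, perhaps severalfold. A small stimulatory factor leaves neutrophils within minutes, and arginase needs around two to three days of conditioning to outweigh it. Your activity figure reflects optimized assay conditions, so don't count on transferred enzyme starving the T cells in time.

Add 30-minute, 48-hour and 72-hour collections, preparing all time points with and without 1 mm-scale handling differences and pairing each with a culture given 1 mM nor-NOHA from the beginning. Measure leftover arginine and normalize proliferation to the same donor's activated control. That will locate your switch to suppression, whose timing may vary between laboratories.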